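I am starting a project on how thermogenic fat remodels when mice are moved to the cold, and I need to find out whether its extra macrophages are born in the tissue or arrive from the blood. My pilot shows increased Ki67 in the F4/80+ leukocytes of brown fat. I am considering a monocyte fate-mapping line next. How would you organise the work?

Settle identity before origin. Your gate includes monocyte-derived dendritic cells, which express F4/80 and expand in the cold. They could supply the Ki67 while macrophages accumulate with little division, and a monocyte reporter would label both.

Begin by rebuilding the panel. With eosinophils and monocytes gated out, take CD64+MerTK+ cells as macrophages. Among the remainder, take CD11c+MHCII+ cells as dendritic cells, using CD11b and CD209a to resolve the monocyte-derived ones.

Next, obtain counts per depot and cycling fractions for each subset at both temperatures. Multiply each subset's share of the F4/80+ gate by its cycling fraction, then divide by the sum of those products to get its contribution to the signal.

Finally, back-gate Ki67+ events onto these markers and confirm with two hours of EdU on day three or four. Macrophage proliferation requires a rise that survives dendritic cell exclusion.

I expect dendritic cells to dominate, although that rests on transcripts from a single depot and time point. Meanwhile, describe your pilot as increased cycling among "F4/80+ myeloid cells".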